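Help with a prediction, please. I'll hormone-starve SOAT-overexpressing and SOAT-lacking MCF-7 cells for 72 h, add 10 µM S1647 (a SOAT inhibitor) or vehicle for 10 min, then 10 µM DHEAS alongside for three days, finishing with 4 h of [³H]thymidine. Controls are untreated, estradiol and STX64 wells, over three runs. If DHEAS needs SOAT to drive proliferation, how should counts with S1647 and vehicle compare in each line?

The first consideration is whether 10 µM inhibitor can hold back 10 µM substrate for three days. SOAT's Km for DHEAS is roughly tens of micromolar, so competition from substrate should weaken inhibition by less than about twofold. Taking S1647's potency as low micromolar, a rough estimate is 70 to 90% less transport, or somewhat less inhibition if serum binds the compound. Ten minutes is ample for binding, and the inhibitor stays present throughout.

The remaining uptake would erase the difference only if it still supplied enough steroid to saturate the growth response. DHEAS must first be desulfated, and its products, DHEA and androstenediol, are far weaker estrogens than estradiol. Conversion of around one percent, as a rough illustration, would give 100 nM DHEA and less androstenediol, accumulating gradually. A severalfold cut in that supply should reduce stimulation, although some may survive. Substrate exhaustion is unlikely to equalise the groups, since each millilitre holds 10 nmol, a large reserve against that conversion.

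S1647 might also suppress DNA synthesis directly. To mimic transport blockade, it would have to remove much of the hormone-induced signal while sparing the SOAT-lacking cells, which receive the same exposure. General toxicity should lower counts in both lines, so the design already provides a reasonable check, and nothing given suggests it will dominate. Estradiol with S1647 would settle any ambiguous result, because estradiol bypasses the transporter.

If DHEAS needs SOAT, the overexpressing cells should give high counts with DHEAS plus vehicle and clearly lower counts with S1647, falling towards the untreated and STX64 levels, though not necessarily reaching them. The SOAT-lacking cells should give similar counts with S1647 and vehicle, both near their untreated baseline. Estradiol should stimulate both lines, confirming that each can still respond.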